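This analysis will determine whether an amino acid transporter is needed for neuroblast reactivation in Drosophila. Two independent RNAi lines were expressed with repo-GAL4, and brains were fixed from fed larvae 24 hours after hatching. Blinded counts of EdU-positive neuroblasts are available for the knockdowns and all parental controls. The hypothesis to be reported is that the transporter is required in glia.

We will compare each knockdown with its parental controls, using the fraction of EdU-positive neuroblasts and treating each larva as one replicate. Counting labeled cells by subtype becomes necessary when a phenotype is assigned to one glial class, because a supposedly selective driver may reach other classes at this age. Our hypothesis concerns glia as a whole and uses a pan-glial driver, so no subtype mapping is planned. If both RNAi lines reduce reactivation relative to their controls, we will report a glial requirement.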